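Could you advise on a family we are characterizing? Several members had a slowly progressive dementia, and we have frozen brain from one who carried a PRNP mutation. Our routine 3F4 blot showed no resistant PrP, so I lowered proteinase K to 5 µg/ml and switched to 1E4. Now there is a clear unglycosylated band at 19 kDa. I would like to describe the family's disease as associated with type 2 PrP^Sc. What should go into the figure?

Your band appeared only with 1E4 at 5 µg/ml, and under those conditions 19 kDa does not identify a type. Largely protease-sensitive abnormal PrP can produce it, as can type 1. Even non-CJD brain may show it faintly on overexposed film.

Build the figure around equal aliquots digested at 0, 5, 10, 25, 50 and 100 µg/ml for an hour at 37 °C. Include type 1, type 2 and non-CJD brain throughout, and use both antibodies. Interpret type only where those controls give 21 kDa, 19 kDa and nothing, usually from 50 µg/ml upward.

Type 2 requires a lasting 19 kDa band that 3F4 also sees. Replacement by 21 kDa supports type 1. Given your negative routine blot, the signal may simply disappear around 25 µg/ml. In that event, leave it untyped and investigate protease-sensitive PrP^Sc by phosphotungstate enrichment with and without enzyme, or thermolysin histoblotting, against non-CJD tissue. That pattern rests on one inherited case, so independent confirmation matters. A five-rung ladder would point toward variably protease-sensitive prionopathy instead.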